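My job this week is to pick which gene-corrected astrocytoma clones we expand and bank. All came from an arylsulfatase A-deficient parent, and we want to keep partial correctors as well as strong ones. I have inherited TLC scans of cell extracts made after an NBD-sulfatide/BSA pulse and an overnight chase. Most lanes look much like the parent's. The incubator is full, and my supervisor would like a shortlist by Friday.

Shortlisting from these scans could throw away working clones, because BSA supplies little sulfatide and the products mostly escape the cells. Since the lipid is anionic, I can deliver it like a plasmid. Each 35 mm dish will get 5 nmol NBD-sulfatide dissolved in 1.5 µL methanol and mixed with 1.5 µL FuGENE HD. That should roughly triple or quadruple uptake, though support is slim and I will check against BSA. After loading for 6 hours, washing and chasing for 18, I will choose clones by the products in their medium.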